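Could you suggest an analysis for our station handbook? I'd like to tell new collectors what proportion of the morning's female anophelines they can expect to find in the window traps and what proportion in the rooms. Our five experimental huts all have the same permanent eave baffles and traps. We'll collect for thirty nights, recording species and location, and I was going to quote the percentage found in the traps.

That percentage is the right summary. It can mislead when used to rank baffled against open huts for catch, since baffles can lift it by about 20 points with fewer mosquitoes in the room and no detectable increase in the trap. Findings on that vary across labs, so such comparisons need a check of local counts. Your huts all share one configuration, and you are asking only where the collected mosquitoes are found.

For each species, add up the females from the traps, T, and those from the rooms, R. Calculate 100 × T/(T+R), and subtract it from 100 for the room percentage. Keep the search effort consistent between mornings. Give the number collected and a confidence interval that allows for clustering by hut and night, so readers can see how precise each figure is.

Label the result as the percentage of collected females found in the window traps of your baffled huts, and put it in the handbook as planned.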